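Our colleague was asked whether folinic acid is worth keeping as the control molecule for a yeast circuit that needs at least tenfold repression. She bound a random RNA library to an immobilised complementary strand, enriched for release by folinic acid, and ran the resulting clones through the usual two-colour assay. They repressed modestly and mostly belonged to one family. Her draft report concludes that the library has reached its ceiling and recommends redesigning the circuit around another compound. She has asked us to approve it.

All her candidates entered through one hybridisation step, so the ceiling she describes applies only to RNAs that can dock. Capture-SELEX removes aptamers that use the docking sequence in their own fold, regardless of regulatory strength. Her data cannot yet justify dropping the compound.

Provided it can be coupled without masking its binding groups, she should take the unselected library through roughly ten rounds of column SELEX. She should clone rounds six, eight and ten, presort for expression, and measure clones singly. A flat pool median is no reason to stop, since columns enrich binders and few of those switch. Detecting a hit at frequency f with 95% probability takes about 3/f clones, or 600 for one in 200.

She should then retransform any outliers and vary the closing stems of the best candidates from both selections, which can improve regulation substantially. Testing column hits against the capture strand will show whether her original procedure would have excluded them. Support for this route is limited and it may yield nothing better, but the redesign decision should wait for it.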